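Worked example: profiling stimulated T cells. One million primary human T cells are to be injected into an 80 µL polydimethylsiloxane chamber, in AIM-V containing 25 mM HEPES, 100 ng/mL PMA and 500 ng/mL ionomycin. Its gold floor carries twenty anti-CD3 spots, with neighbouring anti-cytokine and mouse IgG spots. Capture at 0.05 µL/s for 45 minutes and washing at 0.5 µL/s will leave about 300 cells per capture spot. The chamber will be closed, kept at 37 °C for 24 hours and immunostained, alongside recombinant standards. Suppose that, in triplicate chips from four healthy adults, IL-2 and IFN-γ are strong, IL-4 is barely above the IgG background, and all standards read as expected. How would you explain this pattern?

I start with the cells that remain, roughly 6,000 across twenty spots. Anti-CD3 captures T cells broadly, so I see no reason for washing to remove IL-4 producers selectively. Polydimethylsiloxane can absorb hydrophobic PMA and ionomycin, but a loss large enough to prevent activation is hard to reconcile with strong IL-2 and IFN-γ.

Next I follow the secreted IL-4. Washing discards anything released during capture, but that is a small part of a 24-hour response. In the closed chamber, it can reach neighbouring antibodies, diffuse into the bulk, stick to walls or be taken up by cellular receptors. Standards would not reveal cellular uptake, and it could trim a small signal. However, these few cells would have to outcompete dense antibody spots and remove most of the IL-4 to conceal abundant production, which I find unlikely. At staining, the normal standards argue against failed capture or detection.

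I would read this as real biology. In healthy adult blood, large fractions of stimulated T cells make IL-2 or IFN-γ, whereas typically only a few percent make IL-4, roughly ten or so per spot here. The pattern is the expected IL-2- and IFN-γ-dominated response, with IL-4 near the detection limit, and implies no Th2 defect.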